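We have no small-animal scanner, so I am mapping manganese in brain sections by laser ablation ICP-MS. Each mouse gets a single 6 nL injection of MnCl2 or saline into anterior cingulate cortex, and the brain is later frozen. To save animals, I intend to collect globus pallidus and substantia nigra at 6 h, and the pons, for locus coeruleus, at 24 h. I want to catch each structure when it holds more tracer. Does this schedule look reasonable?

I would expect the reverse schedule to work better. Changing the detector leaves the movement of manganese unchanged. It travels around 5 mm/h, so it can reach the pons in about two hours, and your deposit will be largely gone after a day. A direct target such as the locus coeruleus can therefore load by 6 h and then lose tracer. The pallidum and nigra, although closer, tend to keep accumulating it, possibly by relay through the heavily loaded striatum.

Section all three structures, plus the injection site, from every brain at both times. Add a few brains at 30 min to establish the starting deposit and early spread. Subtract the matching saline mean for each region, since brain contains its own manganese. Then fit region, time and their interaction, with mouse as a random effect. Time is a between-animal comparison in your design.

Verify that the cortical deposit declined, and examine the fourth ventricle border for spillover. These directions rest on limited MRI evidence, so try a small batch first. Two collection times will show which is higher, but cannot locate the peak.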